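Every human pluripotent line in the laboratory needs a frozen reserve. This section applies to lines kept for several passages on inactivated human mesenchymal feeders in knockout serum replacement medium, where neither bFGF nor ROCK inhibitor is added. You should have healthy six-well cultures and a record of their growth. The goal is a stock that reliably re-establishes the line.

1. Rinse with PBS and apply 1 ml of Accutase per well at 37°C until colonies loosen, initially trying nine minutes. Aim for single cells. Although each survives poorly, together they tend to produce more colonies on these feeders than conventional collagenase clumps do.
2. Triturate gently, add about 4 ml of medium and strain, to dilute the enzyme and remove aggregates.
3. Count, pellet at about 200 × g for five minutes, and freeze by the standard DMSO procedure. Use one well per vial so recovery can be traced to starting material.
4. Recover on new mesenchymal feeders with no bFGF at any stage. The supplement hinders single cells in this system.
5. Trial a matched clump vial before committing the reserve, since supporting data are few. Count undifferentiated, alkaline phosphatase-positive colonies in triplicate around day 12, and divide the mean by the fraction of a vial each well received.
6. Verify karyotype and pluripotency, because abnormal clones can be selected.
7. Validate separately for mouse feeders or feeder-free culture, because their requirements differ.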